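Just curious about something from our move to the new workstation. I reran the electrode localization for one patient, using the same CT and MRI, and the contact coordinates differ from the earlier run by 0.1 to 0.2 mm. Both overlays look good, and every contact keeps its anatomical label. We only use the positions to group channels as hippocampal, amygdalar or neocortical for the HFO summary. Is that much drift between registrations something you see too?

A difference of 0.1 to 0.2 mm is normal between registration runs. Many tools sample voxels randomly, and different library versions or thread counts can make the optimizer stop at a slightly different point. The shift is smaller than a typical CT or MRI voxel and tiny beside a contact about 2 mm long.

With good overlays and unchanged labels, your HFO summary is unaffected. Keep the original coordinates for that patient and carry on with the new workstation.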